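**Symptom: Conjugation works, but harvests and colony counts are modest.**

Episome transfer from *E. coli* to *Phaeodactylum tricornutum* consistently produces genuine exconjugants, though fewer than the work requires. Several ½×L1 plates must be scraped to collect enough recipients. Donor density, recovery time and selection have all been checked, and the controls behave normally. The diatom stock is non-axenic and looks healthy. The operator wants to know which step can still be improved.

**Likely cause:** LB may have been reserved for the mating plates. Diatoms also benefit from it beforehand, giving around double the harvest and double the exconjugants for a given cell number. Scraping more plain plates makes up the cell count but leaves the lower efficiency untouched.

**Remedy:** Use LB agar for recipient growth as well. To make a litre, combine 500 mL sterile L1 and 50 mL LB with 10 g agar autoclaved in 450 mL water and cooled to 50°C. Give the diatoms four illuminated days on it at 18°C. Examine a sample under the microscope, adjust to 5 × 10⁸ cells/mL, and mate as before. Continue to select on ½×L1 with the appropriate antibiotic.

**If bacteria are present:** Keep the LB when they are scarce, because the benefit does not require an axenic stock. When they are abundant, reduce them with antibiotics first and then try both media.

**Confirmation:** The improvement has little testing across strains. Check yours by mating equal numbers of diatoms from each medium with the same donor culture.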